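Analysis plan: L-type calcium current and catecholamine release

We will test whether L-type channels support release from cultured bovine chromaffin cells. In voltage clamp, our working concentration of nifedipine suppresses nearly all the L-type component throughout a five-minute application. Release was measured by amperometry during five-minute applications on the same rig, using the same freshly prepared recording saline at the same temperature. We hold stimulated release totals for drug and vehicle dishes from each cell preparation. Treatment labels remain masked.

The working concentration will be accepted as an effective blocking dose. That assumption needs separate testing when a drug is calibrated in saline and then used in culture medium, where much of its effect can disappear within minutes, even without serum. Here, release and current were measured in the same solution over the same interval. The existing recordings therefore describe the block during the assay, and no further calibration or higher dose is planned.

For each preparation, we will average the integrated amperometric charge per cell within each treatment. Percentage inhibition will be calculated as 100 × (1 − mean charge with nifedipine / mean charge with vehicle). We will report the mean across preparations with its 95% confidence interval, treating the preparation as the independent unit.

A clear reduction will support a contribution from L-type current, subject to the drug's selectivity. A narrow interval around zero will count against a substantial contribution under this stimulus. An interval covering both zero and a substantial reduction will be reported as too imprecise to decide.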